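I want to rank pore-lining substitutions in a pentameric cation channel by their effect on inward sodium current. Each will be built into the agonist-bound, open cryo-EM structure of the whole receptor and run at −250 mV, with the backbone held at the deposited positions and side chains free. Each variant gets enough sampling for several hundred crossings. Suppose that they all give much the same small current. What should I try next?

Best answer: Most people would blame sampling, but several hundred crossings are enough to reveal any large difference.

Look instead at what your variants share. You are altering one step of a transport route while locking all the steps before it. When an earlier step limits delivery, changes further along barely register, because nothing can pass faster than it arrives.

In these channels, sodium can arrive mainly through lateral fenestrations between the extracellular subunits. A cryo-EM model can have these too narrow even though its pore is open, and your restraints would keep them so. That produces severalfold too little inward current and false outward rectification. It could also flatten your ranking, leading you to dismiss residues that really do control conductance.

So the next thing to change is the template. Release the parent structure gradually and run about four 1 µs simulations with no voltage or backbone restraints, retaining the agonist with distance restraints near 0.25 kcal/mol/Å². Relaxation can take over half a microsecond, so wait until the domain RMSDs and fenestration radii stop drifting. Pick two or more later frames with wet pores and typical fenestrations before you know their currents, and reject any with a collapsed pore.

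Hold each backbone to its own frame at 5 kcal/mol/Å², and test the parent at both polarities alongside the deposited model. If entry was limiting, inward current should rise and the asymmetry should shrink. Then rebuild the substitutions on those relaxed frames, and trust the differences that appear in all of them.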